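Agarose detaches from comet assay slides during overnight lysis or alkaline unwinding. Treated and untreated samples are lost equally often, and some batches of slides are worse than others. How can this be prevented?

The batch variation points to poor slide precoating.

1. Clean slides in ethanol, dip in hot 1% normal-melting agarose in water, wipe the backs and dry completely, overnight or at about 50°C. Store with desiccant.
2. Keep the cell layer at 0.7% low-melting agarose after mixing. Set it at 4°C for 10 to 15 minutes, then slide the coverslip off sideways.
3. Keep solutions at 4°C and lower slides in flat, without pouring over them or rocking.
4. Shorten lysis to one hour for all samples, which usually suffices for standard alkaline comets, and unwind for 20 minutes.

Test each batch with cell-free gels first. If one still fails after fresh coating, change the glass lot or use commercial comet slides or GelBond film.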